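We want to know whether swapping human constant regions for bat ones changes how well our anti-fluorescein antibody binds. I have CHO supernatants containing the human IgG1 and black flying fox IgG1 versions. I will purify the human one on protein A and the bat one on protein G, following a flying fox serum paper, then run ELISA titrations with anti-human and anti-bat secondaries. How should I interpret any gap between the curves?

As planned, a gap could reflect constant regions, purification or detection. Remove the purification difference first by putting both antibodies on protein A. The serum preference does not dictate the resin for a single subclass, and recombinant black flying fox IgG1 is recoverable on either. Protein G typically means harsher elution and may give slightly poorer ELISA performance, though evidence is thin and the cause unknown.

Using separate columns, wash both with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise immediately and exchange into PBS. Check heavy chain across load, flow-through and eluate. If substantial intact bat antibody escapes below capacity, move both to protein G.

Confirm comparable size-exclusion profiles, test the anti-bat secondary against your construct, and titrate equal concentrations. Different secondaries could by themselves lower a plateau or shift apparent affinity, perhaps around twofold. Before attributing such a gap to the constant regions or to damage, confirm it with a binding measurement that needs no secondary.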